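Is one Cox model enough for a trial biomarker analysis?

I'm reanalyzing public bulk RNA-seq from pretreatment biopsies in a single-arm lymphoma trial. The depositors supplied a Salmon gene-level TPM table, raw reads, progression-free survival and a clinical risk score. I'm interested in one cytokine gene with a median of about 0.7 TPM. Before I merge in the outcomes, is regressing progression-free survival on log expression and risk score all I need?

The model is reasonable, but it can't show whether the answer depends on how the reads were counted. Below roughly 1 TPM, a few differently assigned reads can move a patient a long way in the ranking. Two accepted pipelines can correlate as weakly as about 0.4 and lead to different conclusions. Trying another logarithm won't help, because it leaves the ranking intact.

Start by producing another quantification, for example by running the raw reads through STAR and featureCounts and normalizing the counts. An existing reprocessed table also works if it isn't just a copy of the Salmon output. Declare your primary source now, while the outcomes are unseen. Put each on a log scale once, checking whether that has already been done.

Match the biopsies by patient and sequencing library, and retain those in both tables. Compute Spearman and Pearson correlations, plus the share of patients who stay on the same side of the median. Chance alone gives about 50%. Poor agreement means the tables aren't interchangeable.

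Next, standardize each within that shared set as z = (x − mean)/SD, so the effects have comparable units. Fit `Surv(time, event) ~ z + risk_score` twice on exactly the same people. If risk score fails the proportional hazards check, stratify both fits by the same risk groups.

Publish both hazard ratios and intervals alongside the agreement measures, software versions and annotation releases. Similar directions and sizes support robustness to these two pipelines. If the conclusions diverge, retain your declared estimate and label the finding processing-sensitive. Don't choose by p-value, or treat one significant fit as proof that the effects differ.

The direct evidence is limited and comes from TCGA, so your gene may agree well, in which case one sentence on sensitivity will do. Either way, you have reused the same patients and would need new ones for replication.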